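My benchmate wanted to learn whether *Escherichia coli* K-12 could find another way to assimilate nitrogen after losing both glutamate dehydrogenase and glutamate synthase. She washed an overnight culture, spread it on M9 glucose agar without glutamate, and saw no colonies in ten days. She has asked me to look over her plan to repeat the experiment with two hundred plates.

Simply leaving glutamate out of M9 is the usual selection, but it can starve the very mutants she wants. M9 supplies enough ammonium for the native enzymes, whereas a degradative enzyme working backwards may need several times more. Extra plates would reproduce that shortage.

She should first pour a series running from normal M9 ammonium to the most that wild-type K-12 tolerates, spread about 10⁷ washed cells on each plate, and wait at least eight days. Success is not guaranteed, and any negative conclusion should name the concentrations tried.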